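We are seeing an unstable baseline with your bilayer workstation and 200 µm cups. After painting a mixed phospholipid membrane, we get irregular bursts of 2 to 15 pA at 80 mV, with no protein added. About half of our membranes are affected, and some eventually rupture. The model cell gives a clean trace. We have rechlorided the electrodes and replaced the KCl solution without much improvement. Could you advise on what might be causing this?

The likeliest cause is transient leaks in the membrane from degraded lipid or a contaminated cup. Your clean model cell trace makes an electronics fault unlikely.

Please clean the cup with ethanol and plenty of pure water, check the aperture for damage under magnification, and prime and dry it. Using a new applicator, paint fresh DPhPC or DOPC at 20 mg/mL in fresh decane.

If several membranes stay quiet at 80 mV, remake your mixture from new stocks. Should it contain high-melting lipids such as DPPC, these can crystallise or cause similar bursts near a phase transition, so reduce their proportion or warm the chamber.

If the control also bursts, try a new cup, ideally 100 to 150 µm. If that fails, send us a trace, your lipid composition and the recording temperature.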